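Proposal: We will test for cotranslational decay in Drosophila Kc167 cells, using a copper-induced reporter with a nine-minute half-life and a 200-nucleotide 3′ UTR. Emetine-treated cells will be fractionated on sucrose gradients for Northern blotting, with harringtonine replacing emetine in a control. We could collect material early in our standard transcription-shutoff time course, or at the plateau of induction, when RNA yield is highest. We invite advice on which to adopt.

Review: Many readers will object that heavy fractions can contain particles other than translating ribosomes, but the harringtonine control already tests that.

The choice turns instead on whether the substrate is being renewed while its breakdown is observed. A population that constantly gains new members is dominated by intact ones if dismantling is quick. Once recruitment ends, the intact class dwindles while still feeding the partly dismantled class, whose share rises. At the induction plateau, the attractive yield will be mainly full-length reporter. Fragments may need very long exposures, and the authors would risk a false negative on their central question.

I recommend the first option, with transcription stopped for about one half-life before the ribosomes are frozen. Specifically, apply actinomycin D at 5 µg/mL for nine minutes, then add emetine at 100 µg/mL to the same medium for ten minutes before lysis. Losing about half the full-length RNA during the wait is an acceptable price for enriching intermediates in cells whose decay enzymes remain normal.

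The support for this approach is qualitative and comes chiefly from one reporter in S2 cells, so its success in Kc167 cells is an expectation to be tested. The authors should verify that actinomycin D preserves the polysome absorbance profile. They should also pilot nine minutes against four minutes and against emetine alone, adopting the treatment with the highest proportion of fragments that still gives a readable blot.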